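Why can a sample pass every routine test and still fail in use?

A Pseudomonas colony that makes a clear halo on milk agar seems equipped to feed on milk protein. The halo, however, chiefly reflects one protease, and feeding also takes an aminopeptidase. Mutants deficient in that enzyme make normal halos but grow poorly alone.

Pig airway cells, passaged at length in ambient oxygen with the inhibitor Y-27632, keep their usual shape and markers. Asked to form a differentiated layer, they almost always detach. Nobody knows why, but as with the halo, the test omits something that success requires.

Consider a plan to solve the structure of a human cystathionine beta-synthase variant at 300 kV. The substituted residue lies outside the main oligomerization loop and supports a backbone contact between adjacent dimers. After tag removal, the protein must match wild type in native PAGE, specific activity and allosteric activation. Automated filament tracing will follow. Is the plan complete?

None of the entry tests demands what the analysis demands, so a defect confined to that last requirement would go unnoticed. Activity and activation correspond to the halo: they are real, but dimers alone can produce them. The gel corresponds to the healthy culture, observed before the challenge. Dilution or vitrification may be that challenge, although this is unproven. An interface variant can meet all three criteria and yield grids of nearly pure dimers, leaving the tracer nothing to follow.

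The plan should instead be guided by structural position and thermal stability. A residue supporting a backbone contact between dimers belongs to the interface, even outside the loop. Measure melting temperature beside wild type, treating a decrease as a warning without a fixed cutoff. Begin with single-particle picking, boxed at 1.5–2 times the dimer's longest dimension, without helical symmetry. Because the evidence is limited and some interface variants still polymerize, inspect the raw micrographs and add tracing if filaments are present.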